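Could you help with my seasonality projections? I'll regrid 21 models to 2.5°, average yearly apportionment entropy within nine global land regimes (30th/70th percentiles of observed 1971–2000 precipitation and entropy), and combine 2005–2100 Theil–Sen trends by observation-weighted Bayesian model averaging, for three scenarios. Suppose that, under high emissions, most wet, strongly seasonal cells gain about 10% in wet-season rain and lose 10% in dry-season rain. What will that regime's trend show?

The obvious expectation is a downward trend in entropy. Apportionment entropy is highest when rain is spread evenly across the months, and your change moves a larger share into months that already have the most.

For a rough size, take a cell with 85% of its rain spread evenly over six wet months and 15% over six dry months. Those amounts become 93.5 and 13.5, so the annual total rises by 7% and the wet-season share reaches about 87.4%. Entropy falls from about 3.19 to 3.13 bits, or around 2%. The exact figure depends on the length and intensity of the wet season.

Could pooling scattered cells hide or reverse this? Averaging monthly rainfall first could, since monsoons in opposite hemispheres would fill each other's dry seasons. But you are averaging each cell's entropy, which does not depend on which months are wet. Cancellation would instead require the remaining cells to become much less seasonal. If 80% of the area behaves as you describe, the other 20% would need entropy gains about four times as large as those losses, and nothing in your scenario suggests that. Even equally large opposing changes there would leave about 60% of the decline. The regime mean will therefore represent the direction of change in most of its cells.

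The later steps preserve that direction. Theil–Sen slopes over 96 years are resistant to occasional extreme years, and Bayesian model averaging uses non-negative weights, so it will retain a decline that the models broadly share.

The straightforward reading holds. Under high emissions, the wet, strongly seasonal regime will show a negative entropy trend, of very roughly 0.04–0.06 bits over the century, meaning that its rainfall becomes more seasonal even as the annual total rises.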